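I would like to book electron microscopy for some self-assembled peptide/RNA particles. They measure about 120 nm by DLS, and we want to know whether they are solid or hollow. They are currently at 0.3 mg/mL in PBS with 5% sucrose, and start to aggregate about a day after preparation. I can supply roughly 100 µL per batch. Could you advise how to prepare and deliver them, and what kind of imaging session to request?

Request cryo-TEM, starting with a half-day session for vitrification and screening. It preserves the particles in their hydrated state and can distinguish a shell around an aqueous core from a filled interior. Negative stain is a cheap check of shape and aggregation, but drying and stain pooling can make solid particles look hollow.

The main obstacle is the sucrose, which reduces contrast at 5%. Ideally, prepare a batch without it, or dialyse against PBS for about two hours in a microdialysis device just before freezing. PBS is usually acceptable, and keeping it avoids changing the ionic strength. Repeat the DLS afterwards, and reserve some original sample in case the exchange causes aggregation.

Your concentration is on the low side, but try it before concentrating. Each grid takes 3 to 4 µL, so 100 µL is plenty. Ask for four to six glow-discharged grids, split between holey carbon and grids with an ultrathin continuous carbon film, which helps retain dilute particles. If coverage is sparse, try repeated sample application, then gentle concentration towards 1 to 2 mg/mL with another DLS check.

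Make the particles on the morning of freezing and deliver them within a few hours in a low-binding, RNase-free tube, unfrozen and at their usual storage temperature. Bring 1 mL of matching buffer, the DLS results, and the composition and safety details. Arrange the preparation around the freezing appointment, since vitrified grids keep in liquid nitrogen until the microscope is free.

Ask for low-dose imaging at 200 kV, around 0.2 to 0.4 nm per pixel and 2 to 4 µm underfocus, covering at least 100 particles, ideally from two batches. Hollow particles should show a dark rim around a paler centre, although defocus fringes can mimic a thin shell. If the images are ambiguous, follow up with cryo-electron tomography on the spare grids.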